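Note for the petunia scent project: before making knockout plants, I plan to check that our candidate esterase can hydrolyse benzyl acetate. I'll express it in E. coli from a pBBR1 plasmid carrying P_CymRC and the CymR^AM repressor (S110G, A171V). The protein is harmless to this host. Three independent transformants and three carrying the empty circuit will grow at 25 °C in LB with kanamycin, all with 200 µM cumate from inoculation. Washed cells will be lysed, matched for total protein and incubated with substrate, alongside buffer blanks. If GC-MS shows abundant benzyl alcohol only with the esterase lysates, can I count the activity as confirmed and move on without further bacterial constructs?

The claim to be tested is that the candidate protein can hydrolyse benzyl acetate, and the supposed result is abundant benzyl alcohol in its lysates alone. The task is therefore to find another source of alcohol that would follow the esterase gene.

Spontaneous hydrolysis, contaminated substrate and breakdown in the GC inlet would all appear in the buffer blanks. E. coli has esterases of its own, but these are present in the empty-circuit lysates, which share the host, medium, inducer and total protein concentration. Expression of a foreign protein could conceivably induce a host hydrolase, but a harmless protein on a modest-copy plasmid at 25 °C is unlikely to turn undetectable background into abundant product. Three independent transformants make a chance host mutation similarly implausible.

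The induction system comes next. Cumate is aromatic, but it carries an isopropyl group and has no plausible route to unsubstituted benzyl alcohol in this host. It is also supplied to both groups, and the cells are washed. Leakiness or incomplete derepression of the CymR variant would alter how much enzyme is made, which could matter for a negative result or a dose-response experiment. Here every culture is induced from inoculation, the comparison is between presence and absence of the gene, and a positive result itself shows that expression was sufficient.

Finally, activity in a lysate does not establish that benzyl acetate is the preferred substrate, or that the enzyme meets it in petals. Those questions lie beyond the stated claim, and the knockout plants are the appropriate test of its role in scent. A catalytically dead construct would be very unlikely to change the decision to make them.

The risk of a false positive is small. With the stated result, the activity can be counted as confirmed and the project can move to plants without further bacterial constructs.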